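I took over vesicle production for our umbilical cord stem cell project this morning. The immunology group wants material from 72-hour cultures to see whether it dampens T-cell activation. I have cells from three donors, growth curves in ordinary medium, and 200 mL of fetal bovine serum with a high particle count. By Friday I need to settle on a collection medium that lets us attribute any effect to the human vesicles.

The usual move would be 100 kDa ultrafiltration, but that would cost me most of the serum protein and much of its growth factor activity. My cells could proliferate less and become weaker immunomodulators while still passing a viability stain. I cannot rely on 10% serum to rescue them.

I need the particles gone and the protein kept, so I will precipitate with polyethylene glycol (PEG). That should give similar depletion while sparing about half the protein. My 200 mL needs 50 mL of sterile 50% w/v PEG 6000 to reach 10%. After a night at 4°C, I will centrifuge for 30 minutes at 1,500 × g, discard the pellet, and add the sterile-filtered supernatant to medium at 5%.

Support for this recipe is narrow, so I will first count each donor's cells at 72 hours beside cultures in 4% untreated serum, which matches the dilution. Up to 0.5% PEG carries over, with untested effects on vesicles. The T-cell assay therefore needs a PEG-only control and identically processed cell-free medium.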